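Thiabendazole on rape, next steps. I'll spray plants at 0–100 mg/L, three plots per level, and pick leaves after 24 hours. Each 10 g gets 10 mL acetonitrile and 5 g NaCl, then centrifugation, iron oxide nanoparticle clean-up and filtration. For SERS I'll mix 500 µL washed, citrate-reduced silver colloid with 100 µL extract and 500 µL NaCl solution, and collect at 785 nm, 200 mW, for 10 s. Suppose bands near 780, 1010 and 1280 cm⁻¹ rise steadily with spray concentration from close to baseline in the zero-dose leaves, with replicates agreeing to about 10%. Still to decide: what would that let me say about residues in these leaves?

Bands near 780, 1010 and 1280 cm⁻¹ match the characteristic SERS pattern of thiabendazole. Citrate-reduced silver can give bands of its own, so could the colloid be supplying or hiding these? Every sample receives the same colloid and salt, so that background would also appear in the zero-dose extracts, which are close to baseline at these positions. It would not produce three matching bands that climb with spray concentration. Washing also removes excess citrate, and chloride and thiabendazole displace much of what remains on the silver. Colloid background does not affect the interpretation.

Agreement to about 10% is good for aggregated colloid and supports comparing treatments. The intensities are relative measurements, and expressing them in mg/kg would use a calibration made with spiked blank leaves taken through the same extraction.

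I could say that thiabendazole residues are present in or on the sprayed leaves after 24 hours, that they increase with spray concentration, and that this method detects them and tracks their relative levels reproducibly.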